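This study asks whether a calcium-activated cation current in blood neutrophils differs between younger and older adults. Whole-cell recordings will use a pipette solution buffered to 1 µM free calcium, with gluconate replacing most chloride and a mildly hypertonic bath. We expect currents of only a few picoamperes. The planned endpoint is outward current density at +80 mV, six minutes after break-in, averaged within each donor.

Taken at face value, this endpoint would count anion flow as cation current. Dialysis opens LRRC8A channels without any swelling, and gluconate passes through them. The primary analysis will therefore include only recordings made with 100 µM NPPB present throughout. Before enrollment, we will verify that NPPB spares the cation current. Pilot cells will also undergo a gluconate-to-chloride bath exchange, with free divalents matched and junction potentials corrected, in which an outward increase will indicate inadequate block. Perforated patch would avoid the contamination but cannot deliver our calcium buffer.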